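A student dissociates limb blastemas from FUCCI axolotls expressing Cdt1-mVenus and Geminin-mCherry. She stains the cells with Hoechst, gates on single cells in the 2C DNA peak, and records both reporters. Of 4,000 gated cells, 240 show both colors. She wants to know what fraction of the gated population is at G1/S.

**When is double fluorescence ambiguous?**

It is ambiguous whenever late-cycle cells are included, because axolotl FUCCI shows both colors at G1/S and again from G2/M through mitosis. An EdU pulse spanning G2 then separates unlabeled G1/S from labeled G2/M.

**Does she need EdU?**

No. G2/M cells have 4C DNA, so her gate already excludes them.

**What should she report?**

She should report 240/4,000, or 6% of gated cells, as G1/S. Findings on the second window vary between labs, so check your own cells by live imaging before interpreting ungated samples.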